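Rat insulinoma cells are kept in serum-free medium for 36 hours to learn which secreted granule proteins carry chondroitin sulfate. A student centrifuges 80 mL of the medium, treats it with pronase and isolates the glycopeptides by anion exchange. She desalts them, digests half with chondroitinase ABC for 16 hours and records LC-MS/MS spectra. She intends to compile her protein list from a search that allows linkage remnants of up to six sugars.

1. Why might her list be incomplete despite the long incubation?

Her enrichment also captures nucleic acids from the culture. These inhibit chondroitinase, so the commonest remnant may have eight sugars. Peptides carrying it go unassigned without any warning.

2. How can she recover them from the spectra she has?

She should allow 993.2809 + 379.1115n + 79.9568s Da on serine, with s sulfates and n extra disaccharides from zero to four, and permit sialic acid. A monosulfated octasaccharide, for example, adds 1452.3492 Da. She should not give long remnants a biological meaning until she has excluded inhibition.

3. What should she do with the remaining half?

She should treat most of it with benzonase at 37 °C for two hours in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat inactivation, ultrafiltration and chondroitinase follow in that order. Because the supporting evidence is limited and nucleic acid loads vary, the rest should skip only the benzonase. A shift toward six sugars with nuclease would indicate inhibition.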